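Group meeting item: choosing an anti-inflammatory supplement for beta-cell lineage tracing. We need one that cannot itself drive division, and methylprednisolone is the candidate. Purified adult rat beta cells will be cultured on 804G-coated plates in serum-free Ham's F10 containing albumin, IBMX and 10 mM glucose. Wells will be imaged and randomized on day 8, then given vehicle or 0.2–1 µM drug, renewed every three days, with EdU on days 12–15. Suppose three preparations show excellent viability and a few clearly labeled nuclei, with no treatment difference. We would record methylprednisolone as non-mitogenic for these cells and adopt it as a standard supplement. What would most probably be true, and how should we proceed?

My first thought is that glucocorticoids restrain division in many cells, which makes your null tempting. But they can also promote replication in adult rat beta cells, and your glucose-stimulated, matrix-attached cultures are a plausible setting for that. So I would ask what this comparison could conceal.

Toxicity is unlikely with excellent viability, and clearly labeled nuclei show that EdU detection works. The dose should engage the receptor, and serum-free medium makes steroid contamination of the controls a small concern. IBMX and glucose can support replication themselves, but with so few labeled nuclei, the controls are hardly at a ceiling.

Timing worries me more. Both arms are labeled on the same days, but the treated cells have by then had four days of drug. If it recruits a limited responsive population that divides and returns to rest, you could be comparing cells that have finished dividing with cells that never started. Their EdU fractions would match even though their numbers differed. Renewing the drug would not necessarily produce a second wave. Alternatively, eight days of prior culture could reduce responsiveness, in which case the null would not apply to a supplement present from the start. Three preparations would simply repeat either blind spot.

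I think a missed mitogenic effect is more likely than true inactivity, though I am less sure which timing problem would be responsible. I would hold off adopting methylprednisolone and make two changes. Count beta cells in each whole well on day 15 against its own day 8 image, since a gain over vehicle beyond the starting number would reveal division that the label missed. Then run sister wells with drug started just after attachment or on day 8, using consecutive EdU windows from the first dose onward. Adopt it only if both cell number and labeling match vehicle over the schedule you will use for tracing.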